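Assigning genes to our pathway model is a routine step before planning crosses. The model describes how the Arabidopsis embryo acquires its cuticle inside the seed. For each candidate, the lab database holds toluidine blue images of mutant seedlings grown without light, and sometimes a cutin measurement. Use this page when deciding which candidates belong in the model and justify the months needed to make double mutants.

A blue seedling may reflect a barrier that never formed or one that gave way after germination. Only the first fits this model, and cutin content cannot distinguish them. Test embryos before crossing.

1. Tag opening flowers and stain wild-type embryos over a range of ages. Dye exclusion only starts near mid torpedo, so early sampling conceals differences.
2. Collect all genotypes together once embryos are full-sized but not yet dry. Confirm their stage, because delay can mimic leakage.
3. Dissect embryos into baskets and reject wounded ones, since damage lets dye in.
4. Give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five tap-water rinses. Equal exposure keeps lines comparable.
5. Photograph many, with undyed controls, and count deformed ones separately. A defect may appear in only about half.
6. Advance candidates whose embryos stain while wild type stays mostly clear. Hold back those with leakage confined to seedlings, since their crosses could end up mapping a later process.

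Few genotypes have been checked at both stages, so verify each candidate individually.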